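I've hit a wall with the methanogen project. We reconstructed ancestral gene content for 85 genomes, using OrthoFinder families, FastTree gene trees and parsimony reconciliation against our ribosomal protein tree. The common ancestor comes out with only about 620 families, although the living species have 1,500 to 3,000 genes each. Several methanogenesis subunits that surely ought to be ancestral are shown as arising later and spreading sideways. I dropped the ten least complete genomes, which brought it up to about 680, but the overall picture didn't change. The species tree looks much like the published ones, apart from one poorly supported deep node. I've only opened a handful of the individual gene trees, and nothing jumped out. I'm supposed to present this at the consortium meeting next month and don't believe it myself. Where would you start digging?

I'd start with gene tree error. Parsimony treats every wrong FastTree branch as real, explains it by transfer, and so places origins too late. Incomplete genomes look like a minor contributor.

Take about twenty families that should be ancestral, including mcrABG and the mtr subunits. First check that OrthoFinder hasn't split them into clade-specific groups, and merge any it has. Then double the transfer cost on the existing trees, and separately rebuild them in IQ-TREE (LG+G, 1,000 saved ultrafast bootstraps) for ALE. If they return to the ancestor, rerun everything with ALE, summing presence probabilities across families.

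If parsimony also chose the gene tree roots, try minimal ancestor deviation (MAD) rooting, since heavy transfer pushes parsimony roots toward the tips. Origins may not improve, so check on those twenty.

If they still arise late, try alternative species roots and resolutions of that weak node, especially if transfers cluster there. For the meeting, present a range across methods, with Dollo parsimony as a generous ceiling.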